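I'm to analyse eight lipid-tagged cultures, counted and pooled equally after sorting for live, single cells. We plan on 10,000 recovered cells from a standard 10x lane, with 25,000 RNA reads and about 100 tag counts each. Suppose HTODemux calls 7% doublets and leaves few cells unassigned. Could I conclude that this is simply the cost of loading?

The obvious worry is clumps from poor dissociation, but the single-cell sort deals with those. I'm more interested in the fact that one extra signal is enough to declare an object unusual, since a little noise across many normal objects can create a crowd of oddities. Viral RNA from artificial bloodmeals can look too diverse in this way, when changes probably caused by oxidation are counted as variants.

Here that would mean good singlets rejected for a spurious second tag, which HTODemux can do increasingly as depth climbs from hundreds into thousands. But we'll be at about 100 counts, where most callers perform well. Loading alone predicts 8% doublets, seven-eighths of them between samples, which makes 7% and leaves no excess to explain. So yes, I'd read it as ordinary loading, remove those droplets and carry on with HTODemux's singlets.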